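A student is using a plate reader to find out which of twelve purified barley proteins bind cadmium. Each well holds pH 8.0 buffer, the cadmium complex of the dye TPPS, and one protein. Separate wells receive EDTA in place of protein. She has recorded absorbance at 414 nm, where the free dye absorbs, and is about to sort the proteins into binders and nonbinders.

**1. The usual rule scores wells with no 414 nm gain as negative, but this can discard real binders. Why?**

A protein may remove cadmium and then bind the liberated dye, shifting its absorbance toward the 432 nm band of the cadmium complex. The well looks almost unchanged. The EDTA wells contain no protein, so they cannot expose this.

**2. How should she set up the next plate?**

She should include 0.1% SDS, which suppresses dye binding to protein. It goes in after the complex has formed from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. With protein at about 0.05 mg/mL, a hit gains absorbance at 414 nm and loses it at 432 nm relative to reagent alone.

**3. What makes a negative well believable?**

Adding EDTA to that same well must bring up the 414 nm signal, showing that released dye is visible there. Even then, weak, slow or detergent-sensitive binders can escape, so important negatives and hits need a test without dye or SDS.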